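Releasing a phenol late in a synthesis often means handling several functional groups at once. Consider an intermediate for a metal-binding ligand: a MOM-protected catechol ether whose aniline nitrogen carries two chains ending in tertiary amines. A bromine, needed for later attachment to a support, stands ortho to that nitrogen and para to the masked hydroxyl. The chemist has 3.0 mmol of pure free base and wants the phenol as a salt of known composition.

For such a ring, match the acid to the halogen. The customary methanolic HCl can both remove bromine and substitute chlorine, giving an impurity that may be difficult to separate. Bromination is probably reversible here: chloride turns the released halogen into a chlorinating mixture, whereas bromide yields Br₂, which can rebuild the desired compound. Precedent is slim, so rehearse on a small sample.

Cool the substrate in 30 mL of dry methanol to −60 °C. Introduce 0.90 mL of acetyl bromide (about 4 equivalents) dropwise, since HBr forms exothermically. After 30 minutes cold, allow about 12 hours at room temperature and verify conversion. Evaporation under vacuum gives the hydrobromide directly, without aqueous workup. Avoid hydrochloride starting materials, which supply chloride, and electron-rich scavengers, which could trap bromine.

Examine the crude salt by LC-MS, because the chloro analogue shares the product's NMR splitting. It appears as a 3:1 pair 44 units below the ⁷⁹Br ion, while debrominated material lies 78 below. Obtain a halide analysis before calculating yield, as all three nitrogens may be protonated.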